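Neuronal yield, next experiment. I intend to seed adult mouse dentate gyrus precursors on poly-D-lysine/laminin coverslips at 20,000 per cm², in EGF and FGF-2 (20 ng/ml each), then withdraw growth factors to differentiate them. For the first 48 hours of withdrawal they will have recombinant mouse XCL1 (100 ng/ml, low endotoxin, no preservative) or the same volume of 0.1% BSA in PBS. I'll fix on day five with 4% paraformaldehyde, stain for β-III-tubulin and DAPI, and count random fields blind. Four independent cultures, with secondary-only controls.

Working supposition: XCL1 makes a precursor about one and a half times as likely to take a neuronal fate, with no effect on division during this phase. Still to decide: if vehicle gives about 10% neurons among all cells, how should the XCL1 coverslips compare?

Your readout is neurons divided by all surviving cells, so it will track fate choice provided that nothing else shifts either count differently between the arms. Withdrawal will kill some cells and allow a little residual division, but both arms experience that. They also share the poly-D-lysine, laminin, fixation and staining, so any encouragement of neuronal differentiation by laminin is already in your 10% baseline.

The first thing I would consider is whether the XCL1 preparation could damage cells and enrich neurons by subtraction. To turn 10% into 15% that way, it would have to remove about 37% of the non-neuronal cells while sparing every neuron. To hide your effect, it would have to selectively kill a third of the neurons. Your dose is roughly 10 nM, an ordinary signalling concentration for a chemokine, and the preparation has no preservative and little endotoxin. Toxicity on that scale is unlikely, and your DAPI counts per field should reveal it anyway.

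The other candidate is the vehicle, because albumin carries lipids that can influence neural precursors. However, if you add it at something like 1:100 to 1:1,000, it contributes only 1 to 10 µg/ml of BSA, far less than many neural culture supplements already supply. Assuming the XCL1 is made up in the same BSA/PBS, even that small contribution is matched. Neither concern gives me a reason to change the design.

On your supposition, expect about 15% β-III-tubulin-positive cells with XCL1 against 10% with vehicle, a rise of five percentage points. Total cell density should be similar, so a sample of 1,000 cells would contain roughly 150 neurons rather than 100. Cells that commit during the 48-hour exposure should be expressing the marker by day five, so the difference should still be there when you fix.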